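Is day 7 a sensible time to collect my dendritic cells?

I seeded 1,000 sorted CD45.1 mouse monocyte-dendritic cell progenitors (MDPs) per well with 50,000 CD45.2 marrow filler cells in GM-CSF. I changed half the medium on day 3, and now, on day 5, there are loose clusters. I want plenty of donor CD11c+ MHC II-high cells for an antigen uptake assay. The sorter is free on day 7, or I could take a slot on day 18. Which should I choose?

Best answer: Dendritic cells accumulate in these wells as the seeded progenitors divide and differentiate, so the time of the peak depends on which progenitor went in. A one-week harvest causes trouble when you start from granulocyte-monocyte progenitors (GMPs). Those appear to pass through several intermediate stages, and their mainly CD32b-positive dendritic cells peak after the second week. They need a three-week culture.

You seeded MDPs, whose dendritic cells peak by about day 7. Take the day 7 slot and follow your normal protocol. Waiting until day 18 would carry you well past the expected peak. Any GMPs in the filler are irrelevant to the date, because their descendants carry CD45.2 and you will gate them out.

Keep feeding every three to four days. At harvest, pipette gently to recover the floating and loosely attached cells, leaving the adherent macrophages behind. Sort live CD45.1+ CD11c+ MHC II-high cells. Your yield is live cells × donor fraction × dendritic cell fraction among donor cells. If you stain for CD32b, expect most of these early cells to be negative.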